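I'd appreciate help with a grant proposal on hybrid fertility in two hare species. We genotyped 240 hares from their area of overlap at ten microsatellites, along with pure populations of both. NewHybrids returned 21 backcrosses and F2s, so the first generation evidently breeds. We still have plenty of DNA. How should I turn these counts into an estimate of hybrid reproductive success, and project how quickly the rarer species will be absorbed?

First establish that you have hybrids. Chance allele sharing at ten microsatellites can make NewHybrids mislabel around a tenth of pure animals, which could explain all 21.

That figure is thinly supported, so simulate pure hares from your references, analyze them identically, and multiply the miscalled fraction by 240. Your count must clearly exceed that expectation. Next, see whether the same hares are flagged by Structure at K = 2 and in reanalyzed subsets. Make genotyping candidates and references at thousands of SNPs your first aim. Infer nothing about fertility or absorption until mixed ancestry is confirmed.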